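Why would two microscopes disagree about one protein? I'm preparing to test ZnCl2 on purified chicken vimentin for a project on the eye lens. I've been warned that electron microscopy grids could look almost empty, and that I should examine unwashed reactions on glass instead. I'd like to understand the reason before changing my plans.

Hamster vimentin in low-salt buffer associates with zinc and forms thick fibres on glass, yet leaves sparse grids. The cause is unsettled: fibres may adsorb poorly or wash away, or glass and shear may draw aggregates into fibres. For chicken protein, a sparse grid establishes neither fibres nor failure. Mix 5 µL each of 10 µM protein and 5 mM ZnCl2 on a slide, cover, and image unwashed by differential interference contrast after 15 minutes. Include a protein-free slide to expose precipitate. Base your answer on those slides, backed by pelleting at 100,000 g for 30 minutes.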